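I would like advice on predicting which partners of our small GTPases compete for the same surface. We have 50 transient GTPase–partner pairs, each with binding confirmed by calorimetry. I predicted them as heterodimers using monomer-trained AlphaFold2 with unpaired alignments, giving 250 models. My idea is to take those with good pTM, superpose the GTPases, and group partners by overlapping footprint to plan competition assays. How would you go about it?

A misplaced partner gives a false footprint, so select the poses by interface energy before grouping anything. With this version of AlphaFold, pTM is less effective at telling near-native models from wrong ones, and switching to interface pLDDT gains little. Wrong poses often make only slight contact, which probably explains energy's advantage.

1. Relax all 250 models in Rosetta FastRelax to relieve clashes. Restrain backbone and side chains to the predicted coordinates, and do not ramp the constraints.
2. Obtain the cross-interface binding energy from InterfaceAnalyzer using REF15. Provisionally accept values of about −16 Rosetta units or more negative, including those with unremarkable pTM.
3. Process some solved GTPase complexes identically. Other groups' findings are mixed, so confirm that energy outperforms confidence for your family, and reset the cutoff to maximise sensitivity plus specificity.
4. Superpose the accepted models and compare footprints. If a pair has conflicting accepted poses, carry both forward, since energy is not established for ranking within a pair. If it has none, record its site as unknown.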